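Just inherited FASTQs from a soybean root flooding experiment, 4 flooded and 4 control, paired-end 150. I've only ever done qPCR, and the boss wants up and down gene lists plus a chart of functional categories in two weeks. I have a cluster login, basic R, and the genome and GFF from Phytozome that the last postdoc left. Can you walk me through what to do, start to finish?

I'd run nf-core/rnaseq on the cluster to get counts, then use DESeq2 and clusterProfiler in R. Allow a week for each half, and ask your cluster admin today about running Nextflow with Singularity.

First, back up the FASTQs and confirm sample identities and any batches. Check that the genome and GFF are the same release, such as Wm82.a4.v1, and download the matching annotation_info file from Phytozome for gene descriptions and GO terms. Convert the GFF, preferably the gene_exons version, to GTF with gffread -T.

Make a CSV with columns sample, fastq_1, fastq_2 and strandedness, setting the last to auto. Run the pipeline's test profile, then your data with --input, --fasta, --gtf and --outdir. If your release is Wm82.a2, add --remove_ribo_rna. That annotation lists dozens of ribosomal DNA segments as genes, so uneven leftover rRNA can pad one of your lists with what looks like a block of regulated genes.

The pipeline trims, aligns and quantifies, usually within a day. In the MultiQC report, hope for over 80% mapping and around 20 million pairs per sample. If you removed rRNA, note whether its percentage differs between groups, which may reflect the preps. Low mapping in roots often means microbial RNA. If setup takes more than two days, run fastp, HISAT2 and featureCounts on usegalaxy.org instead, adding SortMeRNA before alignment for Wm82.a2.

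In R, follow the DESeq2 vignette, importing the Salmon quant.sf files with tximport. Keep genes with at least 10 counts in four samples, use the design ~ condition, and set control as the reference so positive values mean up in flooding. Check that the groups separate on a PCA of vst values, and investigate any stray sample before dropping it. Take adjusted p below 0.05 and log2 fold change above 1 or below minus 1 for your lists. One log2 unit is about one qPCR cycle. Alcohol dehydrogenase and pyruvate decarboxylase should be up, so if they're down, check your labels.

For the chart, reshape the annotation into one GO term and gene pair per row, with term names from GO.db. Run enricher separately on the up and down lists, using all tested genes as background, then call dotplot. If nothing matches, look for a version suffix on your gene IDs. Give your boss both annotated lists, the dot plots and the PCA.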